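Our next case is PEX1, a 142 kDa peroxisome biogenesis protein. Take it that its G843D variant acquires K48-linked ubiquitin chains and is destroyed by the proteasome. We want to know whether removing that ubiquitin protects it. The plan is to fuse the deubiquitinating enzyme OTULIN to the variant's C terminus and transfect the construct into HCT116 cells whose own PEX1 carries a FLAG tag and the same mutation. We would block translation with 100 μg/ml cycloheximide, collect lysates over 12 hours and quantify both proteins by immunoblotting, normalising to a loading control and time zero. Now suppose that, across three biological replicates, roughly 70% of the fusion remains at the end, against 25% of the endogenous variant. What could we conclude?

Assuming exponential decay, 70% and 25% remaining correspond to half-lives of roughly 23 and 6 hours. Suppose this were credited to ubiquitin removal and later proved wrong, despite even loading, an effective translation block and consistent replicates. The step none of those checks examines is whether the enzyme can cut the chains on PEX1.

Here that failure is almost certain. OTULIN is specific for linear, Met1-linked ubiquitin. Its catalysis depends on the proximal ubiquitin being positioned as it is in a linear chain, and it does not appreciably cleave K48 linkages. Tethering raises its local concentration but cannot supply that geometry.

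Something else must then explain the roughly fourfold difference. A folded partner at the C terminus could stabilise the variant, alter its assembly with PEX6, or obstruct recognition or engagement by the degradation machinery. In addition, the fusion is expressed by transfection while its comparator is endogenous, so excess protein could outstrip a limiting ubiquitin ligase or form slowly cleared aggregates. Either effect could plausibly be severalfold, and both are much likelier than K48 cleavage by OTULIN.

The result would show only that the transfected fusion is longer-lived than the endogenous variant, most likely because of the attachment or its expression level. It would not show that removing ubiquitin protects PEX1. That requires a K48-cleaving enzyme such as OTUB1, compared with its catalytically inactive fusion and unfused G843D at matched expression. Protection that depends on catalysis, together with less K48 ubiquitin on PEX1 after denaturing immunoprecipitation, would support the claim.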